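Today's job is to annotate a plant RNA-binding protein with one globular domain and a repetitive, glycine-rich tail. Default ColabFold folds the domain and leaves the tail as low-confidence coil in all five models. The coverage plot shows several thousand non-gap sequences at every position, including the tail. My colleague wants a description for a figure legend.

Coil in a repeat would make me doubt the search if MMseqs2 had left that region almost empty. That is when Jackhmmer can supply missing sequences and sometimes reveal a candidate fold. Here, however, the tail already has thousands of sequences at each residue, so I would expect little from another search.

I will use the existing models and write, "The protein has a predicted folded domain and a glycine-rich tail that is probably disordered." I will colour the figure by pLDDT and attach no meaning to the particular path the tail takes.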